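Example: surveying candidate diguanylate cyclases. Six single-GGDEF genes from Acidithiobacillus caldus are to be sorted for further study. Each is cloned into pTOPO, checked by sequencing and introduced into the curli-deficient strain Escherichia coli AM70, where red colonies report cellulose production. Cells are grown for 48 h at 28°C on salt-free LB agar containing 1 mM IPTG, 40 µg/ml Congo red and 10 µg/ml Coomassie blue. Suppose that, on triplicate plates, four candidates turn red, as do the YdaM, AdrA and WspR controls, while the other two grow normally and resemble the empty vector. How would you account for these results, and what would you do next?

The four red candidates very probably encode active diguanylate cyclases and should go forward. The other two show no detectable activity under these conditions and can be given lower priority.

Diguanylate cyclases make cyclic di-GMP, which activates cellulose synthase, and the resulting cellulose binds Congo red. Since AM70 lacks curli, the other major dye-binding material, red colonies point to cellulose. The controls show that the reporter responds and that the vector alone does not trigger it, while normal growth of the two pale strains argues against toxicity.

Could an active foreign cyclase be missed because cyclic di-GMP sometimes acts locally, through particular protein partners? That matters most at native expression levels. An active enzyme induced from a multicopy plasmid generally raises the cell-wide pool. Here, three different control enzymes, including WspR from Pseudomonas, and four A. caldus proteins all trigger the reporter, so it evidently needs no specially matched partner. Compartmentalization is therefore an unlikely explanation and does not change the sorting. The two pale candidates may be catalytically inactive, poorly expressed or missing an activating signal, which is why they are recorded as negative in this assay.

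Next, confirm the four positives by measuring cellular cyclic di-GMP by LC-MS against the empty vector, and check that changing each GGDEF motif to GGAAF abolishes the colour. Then examine when those genes are expressed in A. caldus.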